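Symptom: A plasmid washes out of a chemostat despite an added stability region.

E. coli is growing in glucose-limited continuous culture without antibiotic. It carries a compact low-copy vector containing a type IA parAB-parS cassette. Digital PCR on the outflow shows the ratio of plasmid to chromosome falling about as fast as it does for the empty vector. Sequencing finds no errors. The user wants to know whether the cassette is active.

The usual first move is to add terminators or swap cassettes. Neither addresses ParB spreading outward from parS, which can silence replication genes and cancel the gain from partition.

To correct this, place a symmetric, high-affinity lac operator at each end of the intact cassette, with the origin, replication genes and marker outside. Then install lacIq on the same plasmid. If your construct already has operators, check for lacIq first, because the host's repressor supply can leave washout looking unchanged. Keep lactose and IPTG out of the feed. If the cassette requires IPTG, titrate it, since high doses may lift the LacI barrier.

To verify the repair, run empty and cassette vectors, with and without lacIq, in three independent cultures each. At 0, 20 and 40 generations, plate outflow nonselectively and score the fraction of colonies carrying plasmid. Use this alongside digital PCR, which alone cannot distinguish fewer carriers from fewer copies per carrier.

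Stabilization that requires lacIq points to masked activity. The remedy rests on sparse, indirect evidence, so keep all four constructs in the test.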